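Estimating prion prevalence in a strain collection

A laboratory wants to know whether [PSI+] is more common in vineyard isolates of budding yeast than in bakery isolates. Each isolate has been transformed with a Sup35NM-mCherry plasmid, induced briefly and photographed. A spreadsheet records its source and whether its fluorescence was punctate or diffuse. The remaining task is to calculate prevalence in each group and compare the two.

Prevalence cannot yet be calculated, because the diffuse category may contain many carriers. Established [PSI+] strains usually appear diffuse with Sup35NM-mCherry, probably because soluble cleavage products keep fluorescing. Counting such isolates as [psi-] understates prevalence and can conceal a difference between habitats.

Treat them as unclassified and rescore the collection using Sup35NM-GFP or Sup35NM-TagRFP-T. Include known [PSI+] and [psi-][pin-] strains in every batch, with identical construct and induction. Accept negatives only from batches whose positive control displays foci. Then divide carriers by classified isolates within each habitat, reporting unresolved isolates separately.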